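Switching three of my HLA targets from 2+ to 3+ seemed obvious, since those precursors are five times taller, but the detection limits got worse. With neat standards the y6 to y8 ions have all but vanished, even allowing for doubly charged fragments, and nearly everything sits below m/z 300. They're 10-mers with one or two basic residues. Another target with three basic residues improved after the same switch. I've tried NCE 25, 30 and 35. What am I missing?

You're most likely overfragmenting them, even at NCE 25. When the charge exceeds the count of Arg, Lys and His, at least one proton is mobile and the backbone breaks very easily, so the long y ions fragment again into small pieces. The best NCE for such 3+ ions can be in the mid-teens, well below that for the 2+. Three basic residues hold the protons more tightly, which explains why that target improved.

I'd work through it in this order:

1. Run the neat standards at NCE 10 to 24 in steps of two, going lower if the fragments are still rising at 10. The optimum varies with peptide and instrument. Check that the method specifies charge 3, since a leftover 2 raises the applied energy.
2. Plot absolute areas for the surviving precursor and the b and y ions of three or more residues, including doubly charged ones. If those fragments rise as the energy drops, you have your answer. Choose the energy that maximises the fifth strongest, even if some precursor remains. Several specific fragments can already be abundant in the teens.
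3. Compare the best 3+ setting with 2+ in a dilution series in your HLA matrix. Background is often worse at low m/z, so neat standards can flatter the 3+.

If the precursor goes straight from intact to small fragments, that charge state simply cleaves unhelpfully. Ion trap CID is worth a try if you have it, because it largely avoids secondary fragmentation. Otherwise, return those three to 2+ and keep the fourth at 3+. A precursor five times taller only helps if it yields specific fragments.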